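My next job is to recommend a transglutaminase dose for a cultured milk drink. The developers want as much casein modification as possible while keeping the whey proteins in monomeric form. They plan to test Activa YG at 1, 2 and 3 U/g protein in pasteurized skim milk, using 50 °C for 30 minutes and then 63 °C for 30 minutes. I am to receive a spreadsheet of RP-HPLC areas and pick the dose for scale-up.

The whey limit on my dose would rest entirely on peak areas from enzyme-treated milk. In exactly this system, whey monomer bands diminish with dose while the peaks can hold or climb. The spreadsheet could therefore steer me to the highest dose, where monomer loss is greatest. Overlap with cross-linked material may explain such peaks, but I don't need that settled to choose properly.

I can keep the casein columns. Those peaks do track monomer loss, with κ-casein falling proportionally most. For the whey requirement, I need actual samples.

First, I'll request a 0 U/g portion from the same milk, incubated and heated exactly like the other three. I'll also request milk without the inactivation step. That heating has a negligible effect, and the pair will let the developers see this for themselves.

Second, I'll run all five by non-reducing SDS-PAGE on one 4–20% gradient gel, at equal loading and with milk protein standards. My recommendation depends mainly on how the β-lactoglobulin and α-lactalbumin bands compare with the heated control. Another reversed-phase method would just give me more areas I couldn't trust.

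Third, I'll ask how much loss the developers can tolerate. Looking at bands won't give me a percentage, so for a numerical limit I'll try calibrated densitometry first.

Fourth, I'll describe any fading as an effect of the preparation. If they want it attributed to cross-linking, I'll first need milk with the same dose of previously inactivated enzyme on both column and gel, and a reducing gel to look for disulfide aggregation.

I'll then choose the dose with the greatest casein decline among those whose whey bands meet the requirement. If none qualifies, I'll tell the developers that their two aims conflict at these doses and advise against scaling up.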